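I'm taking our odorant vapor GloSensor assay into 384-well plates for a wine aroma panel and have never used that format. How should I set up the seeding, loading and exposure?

Scale to about a quarter of your 96-well cell number. Transfect in bulk with your usual DNA ratios, then replate the next day at 6,000 to 8,000 cells in 30 µL in white, poly-D-lysine-coated plates. For many receptors, reverse transfection with about 20 ng total DNA per well is easier. Rest plates for 20 minutes before incubating overnight, and fill the outer two rows and columns with buffer.

To load, wash gently and add 20 µL of HBSS/HEPES with your usual GloSensor reagent concentration. That keeps the liquid at least as deep as 50 µL in a 96-well plate. Thinning it to speed vapor delivery can weaken the response, possibly through drying or less reporter substrate. Leftover wash matters at this volume, so fix the aspiration height. Spin briefly at 100 g to clear bubbles, then leave covered and dark for two hours at room temperature.

Most 384-well plates lack usable spaces between wells, so read a baseline, expose the open plate for five minutes in a pre-equilibrated glass box, and read immediately for 20 minutes. If you need onset kinetics, put the source inside the reader instead. Use about 0.1 seconds per well to limit timing differences.

Run one wine per plate, with scattered replicates and receptor-free wells. Compare against an ethanol-matched model wine, diluting both if ethanol disturbs the controls.

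Before the panel, run one receptor and odorant across a whole plate to reveal gradients. The best volume for this format and brief exposure is uncertain, so also compare peaks at 10, 15, 20, 30 and 40 µL, subtracting unstimulated signal at each volume. Then hold your chosen volume constant.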